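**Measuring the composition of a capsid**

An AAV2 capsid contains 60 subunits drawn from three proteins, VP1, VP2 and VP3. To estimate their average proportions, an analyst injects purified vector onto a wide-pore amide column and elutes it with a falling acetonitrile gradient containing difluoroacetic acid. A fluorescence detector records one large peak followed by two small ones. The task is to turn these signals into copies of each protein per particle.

Most analysts begin by heating the column to about 60 °C, as is customary for intact proteins. In hydrophilic interaction chromatography, however, heating weakens retention, and part of VP1 is then integrated as VP2. Their apparent ratio may fall by half, reversing their ranking, while all three peaks remain visible and repeatable.

Work near 25 °C instead, with a shallow gradient and time for later elution. Divide each area by its protein's tryptophan count and normalize the total to 60. Evidence for this temperature is narrow, so compare VP1/VP2 resolution at 25, 45 and 60 °C on your column.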